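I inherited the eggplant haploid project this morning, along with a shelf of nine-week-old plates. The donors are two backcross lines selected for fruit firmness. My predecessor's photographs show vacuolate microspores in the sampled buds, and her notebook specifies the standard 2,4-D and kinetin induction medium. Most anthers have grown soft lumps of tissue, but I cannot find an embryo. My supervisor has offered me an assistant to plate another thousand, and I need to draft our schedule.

Plates like these can arise when the induction medium steers correctly staged anthers into callus. Another thousand would probably give me more callus, yet I cannot call the lines unresponsive. I will first compare the old medium with auxin-free, half-strength MS containing 1.5% sucrose and 2 mg/L zeatin riboside, using three replicates of 15 anthers per line on each. I will score embryos and callus separately. Direct embryos could appear within a month. The recipe has little evidence behind it beyond one family, so my own counts will decide whether we expand.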